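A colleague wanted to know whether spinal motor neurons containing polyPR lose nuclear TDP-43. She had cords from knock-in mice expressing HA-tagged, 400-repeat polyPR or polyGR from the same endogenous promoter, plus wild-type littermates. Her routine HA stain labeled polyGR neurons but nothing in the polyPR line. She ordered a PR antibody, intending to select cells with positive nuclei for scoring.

Her second stain may be blank too. Unlike short, overexpressed polyPR, the long knock-in protein can escape both antibodies despite being expressed. She should compare transcripts by quantitative RT-PCR from a shared upstream exon junction to the tag. She should also sonicate unfixed cord in RIPA with 2% SDS and run a PR sandwich immunoassay on the cleared lysate, against wild-type and polyGR controls. If only lysate shows protein, she should report expression with unknown localization and score TDP-43 by genotype. Evidence for this staining failure is limited, so her pilot remains worthwhile.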